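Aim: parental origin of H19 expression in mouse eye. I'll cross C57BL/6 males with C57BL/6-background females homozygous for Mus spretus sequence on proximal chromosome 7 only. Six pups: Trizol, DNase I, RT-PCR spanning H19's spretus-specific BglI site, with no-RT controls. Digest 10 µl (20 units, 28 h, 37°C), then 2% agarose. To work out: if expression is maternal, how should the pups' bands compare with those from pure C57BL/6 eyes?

The assay distinguishes the parents only if one H19 allele carries the BglI site and the other lacks it. Could both be uncut here? That depends on whether the mothers' spretus segment includes H19, and it does not. H19 lies beside Igf2 near the distal end of chromosome 7, whereas these females carry spretus sequence only in the proximal region. Their H19 alleles are therefore C57BL/6, like the fathers'.

Every pup will inherit two copies lacking the diagnostic site. Neither 20 units nor 28 hours of digestion can distinguish identical sequences. An uncut band could easily be misread as paternal expression, although maternal, paternal and biallelic expression would all produce it.

The cross needs mothers carrying spretus distal chromosome 7, confirmed by digesting a genomic H19 amplicon, ideally with the reciprocal cross too. Maternal expression would then give cut fragments when the mother supplies the spretus allele.

With the cross as planned, all six pups will show the same uncut band as pure C57BL/6 eyes, revealing nothing about parental origin.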